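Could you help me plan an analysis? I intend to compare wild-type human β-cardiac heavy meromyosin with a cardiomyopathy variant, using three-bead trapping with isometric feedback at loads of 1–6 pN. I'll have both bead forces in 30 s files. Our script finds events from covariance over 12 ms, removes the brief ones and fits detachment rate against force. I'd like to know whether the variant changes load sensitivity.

Add a force check before your script removes anything. With feedback running, covariance can jump briefly in the middle of an apparent attachment and get scored as a release, even by peak-to-peak detection. If the head is still attached, you get shortened lifetimes and a loaded baseline, and either protein's load sensitivity could be misestimated.

This rests on a passing observation of β-cardiac heavy meromyosin on a single trap. It isn't settled whether the head changes shape, the loop moves the beads or the head quickly rebinds. I'd try this plan, although it hasn't been shown to improve the estimates.

First, fit each file's covariance histogram with two Gaussians. Accept events that travel from the unbound level to the bound level and back, and take their times at the best separating threshold.

Next, collect all gaps below 24 ms, which is two windows. For each protein, plot their motor-bead force over unmistakable detachments at matching loads, judging baseline by the scatter in neighboring unbound data. Don't expect an answer close to zero load.

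Join the events around one of these gaps only when force stays off baseline and persists longer than it does after real release. Be strict, since joining actual rebindings makes lifetimes too long. Then apply a 24 ms minimum duration. This order preserves short pieces of long attachments.

For each event's load, average motor-bead force, omitting the first and last 2 ms. Subtract the value 4 ms after the final release, once you've checked that your trap has relaxed by then.

Finally, fit both proteins with and without joining, and give the fraction joined for each. Keep your present script if short gaps are missing, relax normally or hardly move the fits. If they're too brief to classify, show both analyses or record with faster feedback. Where force clearly persists, compare the proteins using the joined events.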